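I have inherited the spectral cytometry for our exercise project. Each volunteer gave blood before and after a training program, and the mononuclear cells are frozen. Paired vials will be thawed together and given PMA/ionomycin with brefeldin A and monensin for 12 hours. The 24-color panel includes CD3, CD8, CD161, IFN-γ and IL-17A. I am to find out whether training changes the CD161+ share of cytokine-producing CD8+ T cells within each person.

My first concern is where CD161 will be when the antibody arrives. This stimulus removes much of it from the surface, apparently by drawing it inside. Spectral unmixing cannot reveal protein that the antibody never reached. Pairing will not rescue a surface stain either, because both visits would be undercounted, and perhaps unequally. Clone DX12 still detects CD161 in fixed, permeabilized cells, so I will move it into the intracellular cocktail.

1. I will keep an unstimulated portion of every vial and handle it identically.
2. I will apply viability dye, followed by the surface cocktail with CD3 and CD8 but without CD161.
3. I will fix and permeabilize using a Foxp3/transcription factor buffer set, then block Fc receptors.
4. I will add DX12 alongside anti-IFN-γ and anti-IL-17A in permeabilization buffer for 30 minutes at 4°C.
5. After two washes in that buffer, I will acquire and unmix. Permeabilized fluorescence-minus-one controls will set my gates, and an internal CD161-negative population will show nonspecific binding.

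For each visit and cytokine, my readout is CD161+ cytokine-positive CD8+ T cells divided by all CD8+ T cells positive for that cytokine, labeled as combined surface and intracellular CD161.

Support for this approach is thin, so I will first try both staining orders on spare cells from a few donors. Retention, meaning stimulated over unstimulated CD161+ frequency, should be nearer one with the intracellular stain. Resting cells should read about the same either way. A lower reading after permeabilization would suggest epitope damage, and a higher one background or an existing internal pool. Persistently poor retention would send me to check cell death and shorten the culture.

Recovery may be partial, and the inhibitors may trap newly made CD161. Any claim about expression before activation would require sorting first.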